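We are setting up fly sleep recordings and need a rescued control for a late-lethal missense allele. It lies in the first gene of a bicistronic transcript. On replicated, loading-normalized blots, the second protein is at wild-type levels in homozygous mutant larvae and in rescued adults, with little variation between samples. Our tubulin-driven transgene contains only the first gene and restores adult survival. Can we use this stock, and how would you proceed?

Yes, go ahead with your single-gene rescue. A construct carrying both genes is needed when a mutation in a shared message also lowers the other protein, or when that possibility has not been checked. In those cases, survivors may remain deficient and give a misleading baseline. Your blots show normal amounts of the second protein in both the mutants and the adults you will record, so there is no shortage to correct.

Proceed with ordinary rescue validation. Backcross the allele and transgene into the background used for your experiments, and confirm the genotype. Count all emerging adults and note any malformations before choosing flies for the monitors. Compare zero, one and two transgene copies in wild type, with matched insertion-site controls, to detect effects of the insertion or of excess first protein.

Then record rescued flies beside background-matched wild type of the same age and sex, under the same lighting and temperature. If sleep and waking activity agree within limits you set beforehand, adopt the stock as your control.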